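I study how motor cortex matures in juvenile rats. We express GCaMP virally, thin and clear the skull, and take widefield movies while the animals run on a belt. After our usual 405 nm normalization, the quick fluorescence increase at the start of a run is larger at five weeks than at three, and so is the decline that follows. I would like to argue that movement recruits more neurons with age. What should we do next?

Add GFP-only rats at both ages, matching skull preparation, expression, optics and running speed. In mice, blood absorption can create your rise and decline through bone without any indicator, and it can survive 405 nm normalization. Rats may behave similarly, and their skulls and vessels change with age. Process every group identically, subtract each age's GFP ΔF/F from its GCaMP ΔF/F, and claim a calcium difference only if it clearly remains. Glass windows may remove most of the early artifact, but expect the late decline to stay, and check both with GFP.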